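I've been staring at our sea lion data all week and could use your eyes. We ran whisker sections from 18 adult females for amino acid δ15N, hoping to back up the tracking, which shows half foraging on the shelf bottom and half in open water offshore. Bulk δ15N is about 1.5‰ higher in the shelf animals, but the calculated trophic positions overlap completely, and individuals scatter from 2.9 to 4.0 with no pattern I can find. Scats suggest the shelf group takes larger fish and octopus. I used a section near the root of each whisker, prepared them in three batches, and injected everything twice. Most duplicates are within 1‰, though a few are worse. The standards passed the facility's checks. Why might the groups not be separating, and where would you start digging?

My best bet is that preparation or measurement scatter is hiding a small difference. Your range implies about 8‰ in Glu minus Phe with the standard equation, far beyond your duplicate error. Start by plotting Glu and Phe separately against batch, run order and foraging group.

1. Batches may differ, which duplicate injections and facility standards can miss. If values cluster by batch, prepare two or three whiskers from each again, together, with a homogenised keratin control.
2. Phe may be poorly measured, since it is scarce in keratin. If it drives the scatter, inspect peak size, baseline and coelution, then reintegrate or rerun more concentrated. Lysine provides a cross-check.
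3. Root sections may be unrepresentative. They cover a short period that may miss your tracking or catch fasting or lactation, and can carry follicle tissue. If the scatter survives fresh preparation, pool cleaned sections from further along.
4. The bulk difference may reflect the baseline. Phe about 1.5‰ higher in shelf animals would support this, and larger prey need not feed higher in the food web.

Even if entirely trophic, 1.5‰ is only about half a level, which is hard to resolve with nine per group. Compare Glu minus Phe directly, since the standard equation underestimates mammal trophic positions. If that stays noisy, use bulk δ13C and δ15N along the whiskers, alongside local prey, to support the tracking.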